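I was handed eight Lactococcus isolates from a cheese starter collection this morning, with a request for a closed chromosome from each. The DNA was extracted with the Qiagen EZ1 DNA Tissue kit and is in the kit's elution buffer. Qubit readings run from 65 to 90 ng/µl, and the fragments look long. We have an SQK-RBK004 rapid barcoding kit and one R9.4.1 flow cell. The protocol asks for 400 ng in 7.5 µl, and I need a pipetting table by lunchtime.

A quick table of 400 divided by concentration would put too much elution buffer into every tube. I would be adding 4.4 to 6.2 µl, and more than 2 µl of EZ1 eluate reportedly inhibits this library preparation, possibly because of sodium azide. I could hit the mass exactly and get a poorer library for it.

So every row gets 2 µl of extract and 5.5 µl of nuclease-free water. That gives me 130 to 180 ng. It is well under the target, but roughly 125 ng can still close a bacterial chromosome, so I will proceed without cleanup. A low A260/230 would not change my mind, since the buffer itself lowers that ratio.

After the run I will look for at least 50× coverage per barcode. If one yields few reads, I should suspect carryover before adding more extract.

The evidence for the limit is thin. With spare barcodes, I can check it by running one isolate at 2, 4 and 6 µl beside a bead-cleaned aliquot in water.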